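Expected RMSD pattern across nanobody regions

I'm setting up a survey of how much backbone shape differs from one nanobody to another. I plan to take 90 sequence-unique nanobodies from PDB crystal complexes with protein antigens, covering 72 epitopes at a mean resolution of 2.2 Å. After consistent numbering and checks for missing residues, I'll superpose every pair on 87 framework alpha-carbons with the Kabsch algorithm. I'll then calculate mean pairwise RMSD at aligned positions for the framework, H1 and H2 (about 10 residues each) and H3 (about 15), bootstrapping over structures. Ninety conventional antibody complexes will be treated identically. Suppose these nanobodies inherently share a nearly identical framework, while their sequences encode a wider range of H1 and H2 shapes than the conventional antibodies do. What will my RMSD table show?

Let's consider what each domain has been through. The antigen holds it in a complex but can also reshape its loops. To create or erase our pattern, binding would have to move H1 and H2 by amounts comparable to their sequence-driven differences, and do so unequally between groups. Typical binding shifts in these loops are roughly an ångström or less, with smaller framework shifts. Both sets are bound, and we cover 72 epitopes, so a systematic reversal is unlikely.

Precipitants, cryoprotectants, cooling and lattice contacts can also nudge exposed loops. Together with coordinate error at 2.2 Å, they should mostly add a floor of a few tenths of an ångström to both sets.

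Finally, we fit on the framework, which minimises its RMSD and makes loop values include both shape and orientation. That suits our question, and both groups receive the same treatment.

We should therefore see the expected ordering. As rough estimates, nanobody frameworks will differ by 0.5–1 Å, H1 and H2 by 1.5–3 Å, and H3 probably most, at 4 Å or more. H1 and H2 will exceed their conventional counterparts, while both frameworks stay low. Your premise does not fix which group has the larger H3 value.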